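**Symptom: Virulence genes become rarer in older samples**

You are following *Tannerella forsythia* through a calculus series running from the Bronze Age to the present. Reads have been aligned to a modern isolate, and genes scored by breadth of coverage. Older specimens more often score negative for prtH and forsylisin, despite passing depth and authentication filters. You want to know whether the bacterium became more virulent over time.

**Likely cause:** The series may pool two species. *Candidatus* Tannerella abscondita lacks these genes and often occurs in ancient calculus. With no reference of its own, it maps to *T. forsythia* and passes both filters.

**Fix:** Determine identity from assembled genomes first.

1. Produce de novo assemblies and bins for individual specimens. Discard bins below 50% completeness or with 10% contamination or more.
2. Include isolate and metagenomic genomes of all ages from the entire genus.
3. Define clusters at 95% average nucleotide identity and verify them with marker trees. Consider merging clusters at 93–95% if the trees do not separate them.
4. Select a reference for each cluster, map competitively, and flag mixtures.
5. Redraw the time series for each species. If it flattens, species sampling produced the trend.

**If gaps remain:** Check both reads and contigs, because repetitive genes such as the one for forsylisin can vanish during assembly. Genes near 35% GC may drop out of ancient DNA by either route. Presence in relatives from other hosts favors loss over recent gain.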